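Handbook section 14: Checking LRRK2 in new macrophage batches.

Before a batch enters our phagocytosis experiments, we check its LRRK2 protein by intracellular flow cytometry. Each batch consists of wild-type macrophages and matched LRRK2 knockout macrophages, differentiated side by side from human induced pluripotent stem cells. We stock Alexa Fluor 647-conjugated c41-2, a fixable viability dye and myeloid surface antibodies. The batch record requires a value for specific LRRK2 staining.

Comparing wild type with knockout can fail in mice, whose cultured macrophages contain only about a fifth of the human amount of LRRK2. That shortage is the reason for using Lrrk2 BAC transgenic animals. These batches are human, so use the ordinary comparison without overexpression.

1. Harvest both genotypes together, because differences in handling can change background fluorescence.
2. Apply the viability dye and surface antibodies, so that dead and undifferentiated cells can be excluded.
3. Fix and permeabilize the cells, because LRRK2 is intracellular.
4. Titrate each new lot of c41-2 on both genotypes and use the concentration that separates them best. Excess antibody raises background.
5. Acquire both samples with identical settings and gate live, single macrophages, so that their medians are comparable.
6. Subtract the knockout median from the wild-type median. The knockout accounts for autofluorescence and nonspecific binding, so record the difference as endogenous LRRK2 signal.

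If the histograms coincide, check permeabilization and differentiation, and confirm expression by immunoblot before rejecting the batch.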